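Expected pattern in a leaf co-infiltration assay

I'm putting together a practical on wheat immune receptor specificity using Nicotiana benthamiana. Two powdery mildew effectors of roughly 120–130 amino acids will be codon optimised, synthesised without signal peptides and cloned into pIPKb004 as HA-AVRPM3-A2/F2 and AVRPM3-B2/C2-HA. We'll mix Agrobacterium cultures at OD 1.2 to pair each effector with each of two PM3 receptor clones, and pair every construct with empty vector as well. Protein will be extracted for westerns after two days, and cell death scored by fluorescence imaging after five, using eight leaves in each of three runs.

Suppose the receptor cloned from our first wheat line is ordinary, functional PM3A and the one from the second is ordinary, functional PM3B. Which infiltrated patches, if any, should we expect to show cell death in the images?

Each effector begins as a gene on a T-DNA, which must reach the same leaf cell as the receptor gene. At OD 1.2, co-delivery should be common throughout the patch. The 35S promoter in pIPKb004 works well in N. benthamiana, and codon optimisation favours translation. Without a signal peptide, the protein stays in the cytoplasm, where the intracellular PM3 receptors can encounter it, so little is lost to secretion.

The protein must next fold and expose its recognition surface. An HA tag could interfere with either, but it is only nine residues long and sits at a terminus, where it is usually flexible. To erase the response, it would have to disable most of a strongly expressed protein, because receptor activation is amplified into cell death. A modest change in abundance or response strength is plausible, but complete loss is unlikely, and nothing here suggests that either tagged end is essential.

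At two days, the western samples the effector, generally before extensive tissue collapse. Small proteins can pass through the membrane, and dying tissue can lose protein, so the effector plus empty vector patches provide the best expression check. A faint band would not cancel a specific death response. By five days, that response should have had time to produce a clear fluorescence change. Overexpressed receptors can sometimes cause death alone, but ordinary PM3A and PM3B are not expected to do so appreciably, and their empty vector pairings would reveal it.

Cell death should therefore appear in two combinations: HA-AVRPM3-A2/F2 with PM3A from the first line, and AVRPM3-B2/C2-HA with PM3B from the second. The two swapped pairings and all empty vector pairings should remain at background. The two positive patches need not be equally intense.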